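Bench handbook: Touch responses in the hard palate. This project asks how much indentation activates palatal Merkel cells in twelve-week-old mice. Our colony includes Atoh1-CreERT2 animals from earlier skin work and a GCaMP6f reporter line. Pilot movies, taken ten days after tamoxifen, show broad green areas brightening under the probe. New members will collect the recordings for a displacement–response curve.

1. **Breed VGLUT3-Cre with GCaMP6f.** In adult palate, Atoh1-CreERT2 can label mostly non-Merkel cells. These also respond to pressure, and their signals pass motion controls. File the pilots as "labeled epithelial cells."

2. **Validate the cross before recording.** Stain whole mounts for GFP and keratin 8, then divide double-positive cells by all GFP-positive cells. Attribution requires a value near one. Remember that VGLUT3-Cre also labels some sensory neurons.

3. **Prepare a flat sheet for even focus.** Peel the palate behind the rugae after 1–1.5 hours in room-temperature dispase. Mount it basal side down under 1.5–2% low-melting agarose on an inverted microscope.

4. **Press for one second every 45–90 seconds.** The pause allows recovery before each deeper step.

5. **Measure individual bodies 9–12 µm wide.** Broad patches can contain larger non-Merkel signals. Register, drop defocused frames, subtract background, and calculate (F − F0)/F0 against baseline F0. Reject cells that never recover.

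6. **End with 75 mM KCl.** This checks viability, since most healthy Merkel cells may stay silent during compression.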